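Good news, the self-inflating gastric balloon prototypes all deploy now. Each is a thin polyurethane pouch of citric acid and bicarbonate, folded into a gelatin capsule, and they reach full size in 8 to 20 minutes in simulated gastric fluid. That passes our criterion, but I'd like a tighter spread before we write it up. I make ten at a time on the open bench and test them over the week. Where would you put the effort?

I'd put it into moisture control. Citric acid and bicarbonate pick up water on an open bench and start reacting and caking, and thin polyurethane and gelatin offer little protection over a week. Your first and last balloons may therefore have quite different charges. Plot your existing times against days since assembly, as a trend would support this.

For the next batch, dry the powders separately over desiccant, use a consistent sieve fraction, and weigh both into each pouch individually so segregation can't alter the ratio. Assemble below about 30% RH if you can, then seal each device in foil. Go easy on desiccant around finished capsules, because overdried gelatin cracks. Test five immediately and five after a week, with fresh fluid at 37 °C, fixed stirring and the same sinker arrangement.

Film those runs and note when the capsule opens, when swelling starts and when it finishes. Scatter in opening points to the shell or tightness of fit. Scatter after that, even in fresh devices, points to folding or water entry, which would be my second target. Use a simple folding jig, keep the powder in the same place, and standardise any wick or inlet.

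For the write-up, report time to 90% of final size, which is easier to judge than full inflation, across three independent batches.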